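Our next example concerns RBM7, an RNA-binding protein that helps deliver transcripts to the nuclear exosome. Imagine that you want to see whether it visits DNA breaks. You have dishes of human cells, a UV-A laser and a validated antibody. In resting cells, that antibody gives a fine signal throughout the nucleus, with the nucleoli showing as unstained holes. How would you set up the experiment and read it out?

Begin by looking at where the protein lives before damage. If the nucleoli dominated, as they do with EXOSC10, you could overlook real stripes, and you would pilot a one-hour release with 40 nM actinomycin D, low enough to spare RNA polymerase II. Here the nucleoli are empty holes. They neither hold our protein nor outshine it, so we use the ordinary protocol with no inhibitor. Sensitize overnight with BrdU, irradiate, fix and co-stain, then ask what fraction of the γH2AX stripes also show RBM7.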